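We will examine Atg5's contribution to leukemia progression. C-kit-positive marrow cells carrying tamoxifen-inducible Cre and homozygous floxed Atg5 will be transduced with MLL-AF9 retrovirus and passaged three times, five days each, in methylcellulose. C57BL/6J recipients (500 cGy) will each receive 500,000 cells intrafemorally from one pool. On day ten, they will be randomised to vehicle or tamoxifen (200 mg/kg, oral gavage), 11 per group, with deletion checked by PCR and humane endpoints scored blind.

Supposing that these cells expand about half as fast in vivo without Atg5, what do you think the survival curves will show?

Consider what one of these cells goes through. It spends fifteen days being selected for MLL-AF9-driven self-renewal, then endures harvest, injection and ten days of settling into irradiated marrow, all with Atg5 intact. Both arms therefore start with equivalent grafts. After gavage, the gene is excised and existing protein decays over a few days. Primary MLL-AF9 disease usually takes a couple of months or so, leaving most of the expansion to occur after autophagy is lost.

That cell also experiences tamoxifen and a burst of nuclear Cre, either of which can harm it independently of Atg5, and the mouse may temporarily lose weight. With a short course, though, even killing half the leukemia cells buys only one doubling, roughly a few days. Matching a sustained halving of growth over ten remaining doublings would require about a thousandfold kill, which is unlikely. Tamoxifen-treated recipients of Cre-positive, Atg5 wild-type cells would measure this contribution, but I wouldn't expect it to dominate.

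A neighbouring cell might escape deletion and keep growing at full speed. If 10% escape, they need about three extra doublings to make up the deficit, and if 1% escape, about seven. At a rough net doubling time of three to four days, that still gives a delay of about ten days to four weeks. Escape therefore limits the benefit, but would erase it only if deletion were poor. Run your PCR on terminal disease as well as soon after dosing, since the intact allele may return.

I expect the tamoxifen curve to shift to the right, with median survival longer by weeks and most or all engrafted mice still eventually developing leukemia. Doubling of the time from deletion to endpoint is the approximate ceiling from slower growth alone, and the observed gain will probably be somewhat smaller.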